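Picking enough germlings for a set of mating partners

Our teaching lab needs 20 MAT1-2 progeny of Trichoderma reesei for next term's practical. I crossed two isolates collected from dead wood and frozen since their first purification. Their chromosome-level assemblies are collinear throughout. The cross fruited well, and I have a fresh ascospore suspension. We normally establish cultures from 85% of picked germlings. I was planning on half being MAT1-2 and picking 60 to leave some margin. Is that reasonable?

Yes, 60 is a sensible number. One half becomes doubtful when a parent has been heavily mutagenized or carries rearrangements relative to its partner. Some meiotic products may then die, leaving one mating type scarce among survivors, even if it is enriched among the best producers. Such crosses, including those with RutC30, should be sized from their own whole-population counts.

Your parents are unmutagenized wild isolates with matching chromosomes, so the ordinary 1:1 expectation applies, and you do not need a separate pilot.

On average, 40 viable isolates give 20 MAT1-2. For about 95% assurance, use the smallest n for which np − 1.645√(np(1−p)) ≥ 19.5. With p = 0.5, that is 51. Dividing by 0.85 gives exactly the 60 germlings you proposed.

Sow roughly 30 ascospores per water-agar plate and leave them at 30°C for at least 48 hours. Finish every plate you begin, including its small germlings, even if that takes you slightly past 60. Then pair the cultures with fertile testers of each mating type and keep the 20 you need.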